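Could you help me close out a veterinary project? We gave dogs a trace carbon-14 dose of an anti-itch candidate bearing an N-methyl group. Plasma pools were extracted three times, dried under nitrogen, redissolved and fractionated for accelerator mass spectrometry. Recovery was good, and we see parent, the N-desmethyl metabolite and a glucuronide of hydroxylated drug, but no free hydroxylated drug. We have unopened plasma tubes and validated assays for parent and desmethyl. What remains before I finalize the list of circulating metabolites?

Radioactivity recovery follows the carbon-14, whichever molecule holds it. An N-hydroxymethyl metabolite can shed formaldehyde during your preparation and be counted as desmethyl, giving good recovery and a believable profile. Reanalyzing that extract would repeat the error, so step 3 below matters most.

1. Keep the unopened tubes frozen and out of any pools.

2. Write down every metabolite from incubations, other species and earlier dog samples, together with what each could decay into. Your glucuronide is a reason to seek its hydroxylated precursor, although that precursor need not circulate.

3. Thaw tubes from across the profiled period. Precipitate protein once with cold solvent, evaporate nothing, and run high-resolution LC-MS straight away, with the fully processed extract in the same batch. Look for all candidates, including parent +15.995 Da and parent −14.016 Da, and check retention times and fragment spectra.

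4. Divide each metabolite's signal by the parent's in both preparations. Disappearance after the long procedure points to a handling artifact. To learn whether it becomes desmethyl, add a standard or an in vitro incubate to blank dog plasma and prepare it both ways.

5. Calculate assay AUC divided by radioprofile AUC over matching intervals, once for desmethyl and once for parent. A clearly smaller desmethyl ratio suggests an inflated radioactive peak. Similar ratios leave the question open, since conversion could be slight or common to both methods.

6. List anything found only in the fresh tubes as circulating but unquantified, and note that its product's peak may represent both compounds. LC-MS responses vary among compounds, so a concentration needs a calibrated assay with stability controlled. Pending these checks, say "not detected in processed extracts."

Experience with this problem is limited to a single drug, and yours may behave differently. If the metabolite proves stable through storage and preparation, you can report it as below the detection limit.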